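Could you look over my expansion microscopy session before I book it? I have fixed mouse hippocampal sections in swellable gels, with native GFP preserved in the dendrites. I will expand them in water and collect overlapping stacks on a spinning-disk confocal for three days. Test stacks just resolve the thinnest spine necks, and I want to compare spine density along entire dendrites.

Put 1% (w/w) EDTP (Quadrol, not EDTA) in both the expansion and imaging water, using 1 g per 99 g. GFP bleaches under illumination and fades while waiting, so spines imaged late could disappear even at low power. EDTP brightens GFP and slows both losses.

Protection is partial and multiday evidence is mostly qualitative, so keep exposures short and first run your schedule on spare gels with and without it. Include a pH-matched control, because EDTP is alkaline. Measure the expansion factor with EDTP present, and finish by reimaging your first field.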